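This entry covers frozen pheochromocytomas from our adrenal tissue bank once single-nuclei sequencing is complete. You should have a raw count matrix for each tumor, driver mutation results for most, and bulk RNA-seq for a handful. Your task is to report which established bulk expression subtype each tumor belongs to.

1. Select neoplastic nuclei using chromaffin markers and inferred copy-number changes. Drop cortical, stromal, immune and diploid sustentacular nuclei, because they draw tumors toward references with similar normal content.
2. Sum the selected raw counts as your primary profile. This choice matters most, since recovered nuclei do not reliably mirror each cell type's share of bulk RNA. Also save an all-nuclei sum and the neoplastic fraction for troubleshooting.
3. Quantile-normalize both sets to the reference's log distribution so that scales match.
4. Within each set, subtract the per-gene offset, mean(observed − reference expectation for that genotype), estimated from genotyped tumors. This removes platform effects while sparing biology.
5. Project the reference's variable genes, centered its way, into its fixed embedding, so that labeled neighbors supply the subtype.
6. Report the primary call if the profiles disagree. Resample sparse tumors and withhold calls that flip, as these are unreliable.
7. Check which profile lands nearer its bulk partner, because experience elsewhere is mixed and this default may not suit our bank.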